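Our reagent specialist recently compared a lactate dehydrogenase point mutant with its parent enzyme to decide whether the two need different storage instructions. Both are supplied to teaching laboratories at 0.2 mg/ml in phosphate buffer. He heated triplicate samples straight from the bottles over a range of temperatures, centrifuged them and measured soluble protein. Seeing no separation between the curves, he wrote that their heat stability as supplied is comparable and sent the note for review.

His design fits his question. Matching curves deserve suspicion when dilute buffer is standing in for cytoplasm or another concentrated mixture of macromolecules. Such surroundings favour self-association and can expose a weakness that buffer leaves hidden, which is the reason to compare both proteins with and without 30% Ficoll in those cases.

Here, the bottles hold 0.2 mg/ml enzyme in phosphate buffer, and he heated that very solution. Adding Ficoll would describe conditions the stored product never meets.

He should finish the ordinary analysis. Each reading should be divided by the same enzyme's unheated control, and each curve fitted for T50, the temperature at which half remains soluble. He should then report T50(mutant) − T50(parent) with a confidence interval. If that interval excludes any drop large enough to affect handling, his statement stands.

Before issuing the same storage instructions, he should also make the usual check of activity after storage at the labelled temperature, since soluble enzyme is not necessarily active. That check belongs in the supplied buffer as well.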